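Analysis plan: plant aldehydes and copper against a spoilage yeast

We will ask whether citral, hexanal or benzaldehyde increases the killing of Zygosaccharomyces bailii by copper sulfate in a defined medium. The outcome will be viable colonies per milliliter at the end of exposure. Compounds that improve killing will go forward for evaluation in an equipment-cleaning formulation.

Each compound will be judged on two addition schedules. In Mycobacterium tuberculosis H37Rv in Sauton medium, methylglyoxal sensitizes when it accompanies copper, and para-hydroxybenzaldehyde sensitizes when it comes a day earlier. Informal experience there is that exchanging the schedules makes the first protective and the second apparently so. Whether yeast behaves similarly is unknown, so we will not let one schedule eliminate a candidate.

1. Preliminary work will identify a dose of each aldehyde that does not reduce viability, along with an exposure period and several copper concentrations that give partial killing.

2. One starting culture will supply two arms. The early arm will receive aldehyde 24 hours before copper, and the concurrent arm will receive it with copper. Both will receive copper at the same moment and be plated together.

3. Each arm will have untreated, copper-only and aldehyde-only controls, with solvent added at the corresponding times. The whole design will be repeated with independently grown cultures.

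4. For every repeat, arm and copper concentration, we will calculate extra killing as log10(copper-only count) minus log10(combination count). Positive values indicate sensitization, provided the aldehyde-only control shows no toxicity. Negative values indicate apparent protection.

5. The arms will be reported separately, with their variation between repeats. We will not average them, because opposite effects could cancel.

6. A reproducible difference between arms will be described as an effect of timing. These counts cannot tell us whether it originates in the yeast or in the medium.

7. If neither arm shows extra killing, we will confirm that copper alone left countable survivors. We will then change the aldehyde dose and lead time, and reject the compound only if those attempts also fail.

Any compound that reproducibly adds killing in one arm will advance with that schedule attached. If both arms succeed, we will use the more convenient one.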